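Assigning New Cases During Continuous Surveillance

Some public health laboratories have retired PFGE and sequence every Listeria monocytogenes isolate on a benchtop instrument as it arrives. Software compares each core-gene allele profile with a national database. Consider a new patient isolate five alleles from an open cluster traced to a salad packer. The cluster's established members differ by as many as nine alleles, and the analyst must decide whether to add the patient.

Such profiles arise as a lineage spreads among facilities and diversifies within each. Outsiders can consequently lie nearer to members than members lie to each other, misleading both cutoffs and UPGMA. Assign cases by clade instead. Apply neighbor joining, which tolerates unequal rates, to assembly-based calls or combined assembly-based and assembly-free calls, and root on an outgroup. Provisionally accept patients inside the clade of source isolates and linked cases. Because validation is limited, check that known unrelated isolates stay outside, and always confirm with whole-genome MLST or SNPs.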